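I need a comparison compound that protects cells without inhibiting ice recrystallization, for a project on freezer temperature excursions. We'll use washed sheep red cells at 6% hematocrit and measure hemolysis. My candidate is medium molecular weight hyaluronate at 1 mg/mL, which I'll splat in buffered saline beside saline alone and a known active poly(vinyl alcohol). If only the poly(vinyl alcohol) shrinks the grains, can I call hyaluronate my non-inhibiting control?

**Best answer:** People will ask whether your assay can detect inhibition at all, but the positive control would answer them. Look instead at how the label travels: it is earned in one medium and then relied on in another. What a substance does can depend on what surrounds it, so a control certified in isolation may stop being a control in the experiment.

Your excursion samples add red cells, and with this polymer that matters. Although it looks inert in saline, it gives distinctly smaller grains with sheep cells at about 8% hematocrit. Possibly the negatively charged cells push the negatively charged polymer toward the ice, though that is only a hypothesis. At 6% I can only suspect the same effect. If it occurs, you would describe protection as independent of ice growth while your control was slowing that growth.

A cryoprotectant can fail the cell-free test and still inhibit once cells are added, so your result would show only that hyaluronate alone has no detectable activity. Keep that pair, and add washed cells with and without 1 mg/mL polymer. Match the densities within each pair, using 6% and a series around it that includes 8%. Anneal for 20 minutes at −8 °C, with at least three independent replicates, and check the same groups in a sucrose sandwich assay. Use hyaluronate as your non-inhibiting control only if it also leaves grain size unchanged against cells alone at 6%.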